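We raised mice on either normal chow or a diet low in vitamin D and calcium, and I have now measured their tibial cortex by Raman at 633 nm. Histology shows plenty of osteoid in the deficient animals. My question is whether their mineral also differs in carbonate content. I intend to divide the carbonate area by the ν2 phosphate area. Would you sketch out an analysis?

Your denominator needs the most care. Organic matrix produces a shoulder at 380–410 cm⁻¹, right against ν2. Integrated together, they would depress carbonate-to-phosphate more in the deficient mice, which could create or conceal a diet effect. Treating the shoulder as baseline loses real phosphate.

First, remove fluorescence and isolate 375–500 cm⁻¹, levelling any remaining background between 370–378 and 495–505 cm⁻¹.

Second, model the averaged spectrum using five Gaussians with non-negative heights. Keep the organic one at 388–397 cm⁻¹. Seed the others at 420, 430, 450 and 460 cm⁻¹, and stop them broadening into the shoulder.

Third, apply that model to every spectrum, letting centres and widths move only slightly.

Fourth, divide carbonate by the combined area of the four phosphate peaks, omitting the organic one. Each area is 1.0645 × height × full width at half maximum.

Before comparing diets, make sure that the shoulder region leaves clean residuals in both groups and that reseeding barely changes the totals. These bounds are lightly tested, so adjust them if either check fails.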